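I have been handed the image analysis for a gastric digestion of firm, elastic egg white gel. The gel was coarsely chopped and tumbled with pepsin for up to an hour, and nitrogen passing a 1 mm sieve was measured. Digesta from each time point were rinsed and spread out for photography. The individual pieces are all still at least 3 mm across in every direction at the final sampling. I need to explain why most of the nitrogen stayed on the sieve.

Normally I would size the separated pieces, although that misleads when fine, sticky mince, like pH 3 whey gel, reaches the sieve in clumps. In that case I would need pictures of undisturbed digesta before any dilution. But each of my pieces is already at least three times the aperture, so it stays behind whether or not it sticks to another. These photographs will do. I will calculate diameters as 2√(area/π), report the area share above 1 mm, and attribute the retention to fragments that are still too large.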